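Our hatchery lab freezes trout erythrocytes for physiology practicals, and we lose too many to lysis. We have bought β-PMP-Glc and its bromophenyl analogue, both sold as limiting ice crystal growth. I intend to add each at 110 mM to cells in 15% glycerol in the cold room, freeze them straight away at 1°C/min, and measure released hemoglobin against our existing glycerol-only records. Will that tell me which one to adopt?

It could lead you to reject two useful compounds. β-PMP-Glc can switch from protective to damaging according to how cells spend the minutes before freezing. Without a short spell at room temperature, typically 5–10 minutes, recovery may end up 10–20 percentage points under that of plain glycerol. This is known for only one compound, from limited work, so you must find the right conditions for trout and for the analogue.

First, give most of your effort to preincubation. Take ten minutes at room temperature as your starting point, and compare warm and cold holds of 0, 5, 10 and 30 minutes for each compound. Offset the additions so every tube gets its intended time. Run fresh glycerol controls throughout, since trout cells may respond to warming itself and your old records cannot show that.

Second, give each compound its own dose series. Bracket 110 mM for β-PMP-Glc and about 30 mM for the bromophenyl compound, which can lose effectiveness by 55 mM. Lower is not automatically safer, as halving β-PMP-Glc can turn a gain into a loss.

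Third, freeze everything alike. Induce ice at −5°C, hold for five minutes, and continue at 1°C/min to −40 or −50°C before transferring to −80°C. Cutting the ramp short speeds freezing and may hide an advantage over the controls. Thaw some duplicates at the end of the ramp to learn at which stage cells are lost.

Fourth, thaw in a 37°C bath, removing these cold-water cells as soon as the ice disappears. Work out percent integrity as 100 × [1 − (1 − fractional hematocrit) × supernatant hemoglobin / total hemoglobin].

Finally, rank the compounds by post-thaw integrity, each at its own best dose and hold, and reject any condition that markedly raises methemoglobin. Neither activity against ice nor tolerance by unfrozen cells shows that a compound will protect cells during freezing.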